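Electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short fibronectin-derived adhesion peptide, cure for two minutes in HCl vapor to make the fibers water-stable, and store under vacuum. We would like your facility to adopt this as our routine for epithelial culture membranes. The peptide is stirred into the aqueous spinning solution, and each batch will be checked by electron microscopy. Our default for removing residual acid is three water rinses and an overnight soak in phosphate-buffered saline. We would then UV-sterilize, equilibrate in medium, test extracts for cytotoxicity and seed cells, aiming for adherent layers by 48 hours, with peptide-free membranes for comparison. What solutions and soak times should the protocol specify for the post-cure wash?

The acid should be easy to remove. HCl leaves thin, swollen fibers quickly, and your rinses and overnight PBS should also neutralize the poly(acrylic acid). Free glutaraldehyde will wash out too, although bound aldehydes could remain and escape an extract test, which argues for a glycine quench.

The wash also has to leave the peptide behind, however. Glutaraldehyde and HCl stabilize PVA because acid drives acetal formation between aldehydes and the polymer's abundant hydroxyls. Attaching a peptide relies instead on unprotonated amines. Unless neutralized, your spinning solution will be acidic from the poly(acrylic acid), and the cure is far more so. The peptide's few amines will be almost entirely protonated, and any simple imines that form can hydrolyze in water.

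Could it stay trapped anyway? A large protein might, but a short peptide should pass through swollen PVA, with less than a micrometer to travel. Even at a thousandth of its diffusion rate in water, that takes seconds. I would therefore expect much of it to leave with the acid, and a shorter wash would only postpone the loss until equilibration in medium. The membranes could pass microscopy and cytotoxicity testing yet support cells no better than your peptide-free controls.

Retention has not been measured, but this is too large a risk to build into a routine. Fortunately, the poly(acrylic acid) supplies carboxyls for stable amide coupling after the cure, provided your peptide has a free amine outside its binding motif.

I would leave the peptide out of the spinning solution and specify these starting conditions at room temperature. Wash the cured membranes three times for ten minutes in water, then overnight in PBS. Rinse in 50 mM MES at pH 5.5 and activate for 20 minutes in that buffer with 20 mM EDC and 10 mM sulfo-NHS. Rinse briefly, then incubate for four hours with 100 µg/mL peptide in PBS at pH 7.4. Quench for one hour in 100 mM glycine in PBS, and finish with three ten-minute PBS washes and an overnight soak. Adopt this as the routine once a first batch shows better attachment at 48 hours than identically processed peptide-free membranes.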